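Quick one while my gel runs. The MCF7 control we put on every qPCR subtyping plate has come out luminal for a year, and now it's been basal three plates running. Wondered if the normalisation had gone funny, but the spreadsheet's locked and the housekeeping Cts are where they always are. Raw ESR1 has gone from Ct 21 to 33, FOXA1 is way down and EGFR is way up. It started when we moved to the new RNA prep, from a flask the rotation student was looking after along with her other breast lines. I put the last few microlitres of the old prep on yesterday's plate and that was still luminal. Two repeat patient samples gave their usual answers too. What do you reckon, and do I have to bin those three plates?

I reckon the new prep isn't MCF7, and the flask was swapped, mislabelled or overgrown by one of her basal lines. You shouldn't need to bin the plates. The old prep is still luminal, the patient repeats agree and the housekeepers are steady, so the assay is working.

Twelve cycles is roughly a 4,000-fold drop in ESR1. With FOXA1 down and EGFR up, that's far more than I'd expect from medium or confluence, and it means there is very little MCF7 in there, if any.

1. Stop using that prep and quarantine the flask, along with anything split or frozen from it. Save a cell pellet and some RNA before anyone tidies up.
2. Send the pellet for STR profiling, and ask which other lines she was growing. Something like MDA-MB-468 would fit. If the flask comes back as MCF7, suspect a tube swap at harvest or extraction, and test a fresh prep from it.
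3. Thaw an early, authenticated MCF7 vial now, test it for mycoplasma, and confirm that its RNA calls luminal. Meanwhile, use leftover old cDNA, a well-characterised luminal patient RNA or bought-in MCF7 RNA as the control.
4. Record the control failure against all three plates. Yesterday's is covered by the old prep, and any plate carrying a patient repeat has good support. For a plate with neither, rerun two or three samples beside a good control. If the results are reported clinically or your SOP demands a passing control, hold them until the deviation is signed off or they've been repeated.

When the new RNA checks out, make a large batch and freeze single-use aliquots at minus 80, then overlap old and new batches in future. Have a friendly word with the student today, too, because if it was a straight swap, she may be doing experiments on MCF7 under another name.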